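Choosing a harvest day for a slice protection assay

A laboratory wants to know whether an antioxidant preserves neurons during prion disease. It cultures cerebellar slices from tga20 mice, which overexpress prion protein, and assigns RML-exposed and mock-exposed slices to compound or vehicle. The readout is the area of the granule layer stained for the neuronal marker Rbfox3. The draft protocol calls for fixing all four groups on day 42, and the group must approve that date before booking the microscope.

Six weeks is too short when slices come from wild-type mice. Those cultures can follow roughly the living animal's timetable after RML exposure, so neuronal loss may not be detectable until days 140–168. These slices, however, overexpress prion protein and degenerate much sooner, and six weeks is their established endpoint. Keep day 42. Confirm as usual that infected vehicle slices have less Rbfox3 area than mocks of the same age, then compare compound with vehicle to see how much of that loss was prevented.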